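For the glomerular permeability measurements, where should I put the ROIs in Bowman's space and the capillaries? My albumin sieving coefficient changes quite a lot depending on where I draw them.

Put the capillary ROI in the brightest cell-free plasma and the Bowman's space ROI in clear urinary space, well away from the tuft, in the same optical plane.

1. Choose superficial glomeruli and check a few microns above and below your plane, since a hidden loop can contaminate the space.
2. In a wide, sharply focused capillary, trace the plasma along the inside of the wall. Including red cell shadows lowers the plasma value and inflates the coefficient. Make sure no pixels are saturated.
3. In Bowman's space, draw about three ROIs, as large as fit while staying several microns from the loops, the capsule and the autofluorescent proximal tubule opening. Dark podocytes can pass for open space, so avoid those too.
4. Subtract each region's own background, using images taken before albumin injection at identical settings. Divide the corrected Bowman's value by the corrected plasma value, and average over three loops and several frames.

Most of your variation probably comes from Bowman's space, where the signal is barely above background. Move one ROI at a time to confirm this. If values fall with distance from the tuft, you're picking up scattered plasma light, so measure where they level off or skip that glomerulus.

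Check the detector offset before your next session as well. Background pixels should sit just above zero, because clipping them makes the coefficient falsely low.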